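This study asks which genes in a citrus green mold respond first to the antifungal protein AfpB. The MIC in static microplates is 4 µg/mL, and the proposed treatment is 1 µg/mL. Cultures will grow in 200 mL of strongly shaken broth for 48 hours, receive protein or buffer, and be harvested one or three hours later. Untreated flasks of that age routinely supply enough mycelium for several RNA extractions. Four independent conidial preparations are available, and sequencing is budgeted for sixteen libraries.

We will use the proposed 1 µg/mL, which is MIC/4, with one flask per sample.

Choosing a fraction of the plate MIC can fail when the protein enters shaken flasks together with the conidia. Growth may then be absent even near MIC/60, and a flask titration reaching well below MIC/100 is needed. In this design, the mycelium has two days to grow before it meets the protein. The harvest already exists at dosing, and a few hours at MIC/4 can alter transcription without visibly changing the culture. No search for a dose that permits growth is required.

1. We will inoculate four flasks from each conidial preparation and randomly assign them to protein or buffer and to one or three hours. This gives sixteen samples in four blocks.
2. At 48 hours, we will confirm that growth is comparable and add 200 µg of protein to each treated flask. Controls will receive an equal volume of buffer, and shaking will continue unchanged.
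3. At each harvest, we will note the appearance of the mycelium, then filter, weigh and freeze it promptly. Treated and control masses should be similar, and any clear difference will be reported.
4. We will extract RNA in batches balanced across treatments and check its integrity before preparing libraries.
5. We will fit a negative binomial model to the gene counts, with terms for block, time, treatment and the interaction of time with treatment. Each treated group will be compared with the buffer control from the same time, at a false discovery rate of 5%.

The conclusions will concern the acute response of established mycelium. We will not extend them to growth under continuous exposure, because a gene induced by brief treatment can be repressed when the protein is present from the start.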